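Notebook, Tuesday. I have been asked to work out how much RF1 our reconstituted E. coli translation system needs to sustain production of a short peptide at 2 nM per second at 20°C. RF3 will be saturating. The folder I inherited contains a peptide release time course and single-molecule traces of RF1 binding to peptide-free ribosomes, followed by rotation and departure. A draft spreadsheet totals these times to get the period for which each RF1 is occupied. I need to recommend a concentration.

These traces arise when RF1 returns to ribosomes that have already terminated and are therefore already activated. In our production reaction, every peptide comes from a fresh termination, with a slow activation step before rotation. That means a wait of roughly 15 to 30 s, depending on peptide length. The half second for release doesn't cover it, and more RF3 won't shorten it.

Occupied RF1 equals production rate times cycle time. A 3 s cycle would tie up 6 nM, while a 30 s cycle ties up 60 nM. The spreadsheet could leave us tenfold short.

Above all, I need first bindings on complexes carrying our own peptidyl-tRNA, at a verified 20°C. Data taken at 30°C would mislead me, since the wait there is only about a second.

I'll record six minutes at 10 frames per second and aim for 300 s dye lifetimes, so that bleaching doesn't select the short waits. One run will lack ribosome recycling factor, letting me score initial and subsequent bindings separately.

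Next I'll vary RF3 from zero upward and fit the mean binding-to-rotation time as τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3]). My parameters are the activation rate ka, the RF3 dissociation constant K, and the rotation rates k0 without RF3 and k3 with it. Subsequent bindings get no 1/ka term. To split the plateau, 1/ka + 1/k3, I'll measure k3 from productive arrivals of labeled RF3, disregarding unproductive visits.

I'll verify that our peptide is released quickly and that RF1 leaves about a second after rotation in both groups. Then I'll measure bulk turnover with excess complexes and saturating RF3. Active RF1 divided by initial release rate should land near the plateau.

The planning figures cover only short peptides and one stop codon, so I'll multiply our own cycle time by 2 nM per second and recommend a margin of active RF1 above that minimum.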